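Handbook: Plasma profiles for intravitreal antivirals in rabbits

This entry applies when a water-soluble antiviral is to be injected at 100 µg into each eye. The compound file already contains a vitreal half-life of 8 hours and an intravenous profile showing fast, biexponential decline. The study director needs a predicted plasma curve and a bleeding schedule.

1. Fix vitreal loss at k1 = 0.087/h, and obtain systemic rates from the intravenous profile. Weight proportionally so that low concentrations count.

2. Simulate 200 µg passing directly from vitreous (A) to plasma, because some drugs peak well within one vitreal half-life.

3. Simulate again with a transit compartment: dB/dt = k1·A − k2·B, with k2·B entering the central compartment. Use k2 = 0.029, 0.087 and 0.26/h. Drug that has left the vitreous may take hours to reach blood, so the direct model can roughly double the peak and place it near 2 hours when it belongs at 10–24.

4. Bleed at 0.5, 1, 2, 4, 8, 12, 16, 20, 24, 36 and 48 hours to cover both possibilities and the tail.

5. Fit k2 to these samples with all other rates fixed, since neither existing dataset determines it.

6. Compare each model's rise, peak and tail with your measurements, because support for transit is limited and varies between labs. Total area cannot decide, as both give dose/clearance. If k2 greatly exceeds k1, use direct transfer.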